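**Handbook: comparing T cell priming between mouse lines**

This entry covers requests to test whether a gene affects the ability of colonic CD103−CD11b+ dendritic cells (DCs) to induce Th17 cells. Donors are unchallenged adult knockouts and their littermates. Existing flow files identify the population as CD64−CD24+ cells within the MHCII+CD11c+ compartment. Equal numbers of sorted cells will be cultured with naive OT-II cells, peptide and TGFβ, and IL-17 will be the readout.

A quick sort on the existing gate could show a priming defect when the wells merely received different numbers of DCs. Roughly 30% of that gate is CD14+, comprising real DCs and atypical macrophages that induce Th17 cells poorly. A genotype that shifts the mixture can shift IL-17 without changing any DC's ability.

1. **Dissect matching regions.** Both CD14+ subsets are plentiful distally, and the macrophages are prominent proximally too, so uneven sampling can mimic a genetic effect.
2. **Stain CD14 and CD26 in separate channels.** The pair is what resolves the mixture. Putting CD14 in the dump would throw away Th17-inducing DCs.
3. **Remove Ly6C+, CD64+ and CD88+ events from live, lineage-negative CD45+MHCII+ cells.** This clears monocytes and conventional macrophages. The atypical ones remain, being negative for CD64, CD88, F4/80 and CX3CR1.
4. **Gate CD11c+CD24+, then CD103−CD11b+, and plot CD14 against CD26.** Use staining controls and internal references to place the boundaries. CD103+ DCs are CD14−CD26+, and conventional macrophages are CD14+CD26−.
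5. **Sort both CD26+ populations into their own tubes.** The CD14− cells are conventional DCs and the CD14+ cells are colon-specific DCs. Keep the CD14+CD26− macrophages as a comparison.
6. **Plate equal numbers and compare genotypes subset by subset.** A difference in IL-17 then reflects the function of the cells rather than the proportions of these three populations.
7. **Record DC yield as parent count × combined CD26+ fraction.** Measure this in each donor, because a fixed deduction would conceal changes in composition.
8. **Confirm identity in littermate controls.** DCs should look dendritic and phagocytose weakly, while macrophages should be vacuolated and ingest zymosan readily. IRF4 or CCR2 dependence is uninformative because both CD14+ subsets need both.

Support for this scheme is limited to one laboratory's adult mice at steady state. It is untested in colitis.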